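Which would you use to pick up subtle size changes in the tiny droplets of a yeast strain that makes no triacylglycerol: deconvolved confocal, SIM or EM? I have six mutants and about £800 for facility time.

I'd use deconvolved confocal to rank all six by droplet brightness, then spend the rest on EM of the parent and the best one or two mutants. The smallest droplets will be near or below the roughly 250 nm optical limit, so their apparent diameters mislead. Integrated fluorescence roughly tracks volume, however, and a 10% increase in diameter gives about 33% more signal.

Rates vary, but I'd allow about £250 for confocal and get an EM quote before starting.

- Grow three independent cultures of each strain, including the parent and ideally a seipin deletion as a positive control, to early stationary phase, when the droplets are fuller. Try 24 hours at 37°C in inositol-free synthetic medium, since at 30°C these cells store so little steryl ester that even seipin loss looks mild. Heat also changes membrane lipids and may not help with every mutant, so keep a 30°C set. Check viability, droplet number and staining on your own microscope before paying for time.
- Stain live with 1 µg/ml BODIPY 493/503 for 10 minutes at matched cell density, and immobilise on concanavalin A.
- Use a 1.4 NA oil objective, 50 to 60 nm pixels and 150 to 200 nm z-steps, keeping settings identical and avoiding saturation.
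- Measure droplet number and background-subtracted intensity in at least 100 cells per culture. Segment on the deconvolved stacks, take intensities from the raw ones, and use cultures as your replicates. Compare whole distributions, as tiny and giant droplets can cancel in a mean.

Brightness also depends on dye uptake and lipid composition, and a tight cluster can pass for one large droplet, which is why the EM matters. Ask for thin-section TEM with osmium, and measure at least 100 droplet profiles per strain, blind. Sections usually miss the equator, so compare distributions between identically prepared samples. Fix spare cells from every strain at the time, so that you only pay to process the interesting ones.

SIM is the better choice if a trial hour shows that most droplets are above about 200 nm, or if you mainly need to separate close neighbours, though dim, moving droplets reconstruct poorly. EM throughout wins if the droplets are barely detectable by fluorescence, but £800 is unlikely to cover seven strains with replicates unless you do the preparation yourself.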